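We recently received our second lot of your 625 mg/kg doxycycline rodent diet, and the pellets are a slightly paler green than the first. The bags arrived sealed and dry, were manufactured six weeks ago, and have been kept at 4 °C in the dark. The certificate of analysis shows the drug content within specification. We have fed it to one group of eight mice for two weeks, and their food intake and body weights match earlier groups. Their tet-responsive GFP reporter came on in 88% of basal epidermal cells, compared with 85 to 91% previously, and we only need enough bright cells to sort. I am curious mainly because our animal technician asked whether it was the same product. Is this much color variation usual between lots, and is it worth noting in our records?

Yes, a slight shade difference between lots is usual. The green comes from a food dye added to identify the diet, and it varies with the base ingredients, moisture and pelleting conditions, so it does not indicate doxycycline content. Your certificate is within specification and 88% induction is within your previous range, so you can reassure your technician and keep feeding and storing it as you are.

A one-line note with the lot number, manufacture date, paler color and induction result is plenty, and will answer the question if anyone else notices.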